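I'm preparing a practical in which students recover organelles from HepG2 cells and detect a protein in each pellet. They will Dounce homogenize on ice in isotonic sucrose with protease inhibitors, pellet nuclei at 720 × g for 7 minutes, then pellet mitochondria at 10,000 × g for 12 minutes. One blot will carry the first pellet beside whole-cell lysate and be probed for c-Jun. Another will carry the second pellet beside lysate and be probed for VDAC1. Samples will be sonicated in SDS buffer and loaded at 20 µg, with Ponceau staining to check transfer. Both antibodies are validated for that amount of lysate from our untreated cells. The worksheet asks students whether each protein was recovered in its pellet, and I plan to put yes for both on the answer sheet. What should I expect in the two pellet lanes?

Both proteins should travel with the organelles you are collecting. c-Jun is a transcription factor found mainly in the nucleus, and nuclei sediment readily at 720 × g. VDAC1 is an abundant protein embedded in the outer mitochondrial membrane, and 10,000 × g for 12 minutes is ample to collect mitochondria from the remaining supernatant.

Could either be lost or too faint to see? Some nuclear protein leaks during homogenization, but c-Jun binds DNA, and cold isotonic sucrose lacks the high salt or detergent that would extract it efficiently. Sonication in SDS then releases it from chromatin for the gel. Low expression without stimulation might have been a concern, but your antibodies already work on 20 µg of lysate from these untreated cells. The same mass of the appropriate pellet should contain a similar or larger share of each target. VDAC1 stays in its membrane even if the mitochondria are somewhat damaged, and the Ponceau stain and lysate lanes will expose a failed transfer or detection step.

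Students will vary most in how thoroughly they use the Dounce. Gentle homogenization leaves intact cells in the first pellet and reduces the size of the second, though loading equal protein largely compensates for a low yield. Those intact cells would contribute c-Jun, just as other organelles will contribute protein to the mitochondrial pellet. That would matter if the worksheet asked whether the fractions were pure, or whether the blot proved where each protein resides. It asks only whether each protein was recovered in its pellet, and a band answers that even in a crude fraction.

I would expect a c-Jun band at roughly 40 kDa in the first pellet, probably as strong as the lysate band or stronger, and a VDAC1 band a little above 30 kDa in the second, probably clearly stronger than in lysate. I am much surer of their presence than of their relative intensities. Run the practical as planned and put yes for both on the answer sheet.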